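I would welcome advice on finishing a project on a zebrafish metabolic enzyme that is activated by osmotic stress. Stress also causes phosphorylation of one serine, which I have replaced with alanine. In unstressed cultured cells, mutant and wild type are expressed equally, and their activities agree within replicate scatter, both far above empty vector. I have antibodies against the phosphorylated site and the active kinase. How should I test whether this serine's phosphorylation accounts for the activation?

Your mutant already matches wild type at rest, with equal expression and a signal well above background, so go ahead with alanine. Its retained basal fraction, (mutant − vector)/(wild type − vector), is about one.

Trouble arises when a substitution disables the resting enzyme, which then cannot respond to anything. That reportedly happens with alanine at Ser-505 of phospholipase D1, where glutamine preserves function and gives the interpretable mutant. Although that is only one site, it is a reason to build both at an untested position and choose by basal activity. Your alanine has passed that test, so you have no need for glutamine.

Assay wild type, mutant and vector side by side, with and without osmotic stress, in independent replicates. Subtract the corresponding vector values and present absolute activities together with fold changes. Use your antibodies to confirm that stress still activates the kinase and that the mutant loses the phosphorylation signal.

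If wild type responds and the mutant does not, you can read that as support for activation through this serine. If both respond equally, its phosphorylation is not required under these conditions.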